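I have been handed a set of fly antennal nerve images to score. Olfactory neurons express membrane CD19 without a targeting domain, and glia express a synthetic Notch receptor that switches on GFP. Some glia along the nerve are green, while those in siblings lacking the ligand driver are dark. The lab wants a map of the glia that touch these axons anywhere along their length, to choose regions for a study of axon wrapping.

These images arise when ligand on one membrane pulls on a receptor on another, releasing a transcription factor that turns on GFP. The signal therefore records contact.

That becomes misleading when contact is read as a synapse. Even neurexin-targeted ligand with convincing active-zone enrichment can label non-partners, probably from axon shafts. For a wiring map, I would try synaptobrevin and syndecan fusions and choose between them by testing known non-partners.

Here, though, we want every glial cell that touches the axon, and we make no claim about synapses. A cell activated along the shaft is a correct result. Untargeted ligand suits the job, and I can score the images as they are.

I will set the threshold from driverless siblings, mark positive glia along each nerve, and report the fraction of nerves labeled in each region. Performance of these reporters varies between labs, so I will check receptor staining before calling a dark region untouched. Then I will pass on the contact map.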